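Arginine 509 of the kinase BRAF lies where two copies of the protein touch. Pharmacologists change it to histidine to ask whether an inhibitor's effects require pairing. However, the change also weakens binding of some inhibitors, probably because the contact surface and drug pocket influence each other's shape.

A vanished response then exaggerates the need for pairing. In general, a mutant isolates one function only if the other relevant functions survive.

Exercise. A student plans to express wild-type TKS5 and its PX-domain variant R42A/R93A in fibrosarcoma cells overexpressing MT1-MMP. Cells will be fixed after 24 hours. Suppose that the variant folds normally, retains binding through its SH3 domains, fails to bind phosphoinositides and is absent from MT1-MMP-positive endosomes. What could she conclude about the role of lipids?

Solution. One altered region is being used to explain a defect, while none of the controls examines that region's other interactions. Activities built into the same structure can disappear together even when the protein folds well.

Lipid binding is her intended target, as pairing was in BRAF. The counterpart of weakened drug binding is lost association with MT1-MMP, which also depends on the PX domain. Normal SH3 binding says nothing about it. Declaring lipids essential would inflate a modest contribution, and her result establishes only that an intact PX domain is needed.

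The two substitutions have separable effects. With R42A, detectable lipid binding goes, but association remains and recruitment dips slightly. With R93A, lipid binding largely remains, but association and recruitment go. Before assigning a role to lipids, she should assay both single mutants on lipid strips and by MT1-MMP co-immunoprecipitation, then measure intensity within segmented endosomes, since scoring cells as punctate or diffuse could miss R42A's small effect.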